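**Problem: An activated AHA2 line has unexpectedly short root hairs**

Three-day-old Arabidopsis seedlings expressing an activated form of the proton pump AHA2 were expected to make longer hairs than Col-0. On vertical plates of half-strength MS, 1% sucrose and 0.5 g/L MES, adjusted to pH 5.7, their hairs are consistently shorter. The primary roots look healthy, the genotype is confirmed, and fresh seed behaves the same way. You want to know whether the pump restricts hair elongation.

**Likely cause:** The roots may be shortening their own hairs by acidifying the agar. The usual MES dose, roughly 2.5 mM, cannot hold the starting pH against activated pumps. Hairs can start quickly yet stop early, and repeating the same plates only reproduces the effect.

**Remedy:** Compare both genotypes at standard and 10 mM MES simultaneously. Stronger buffering can put the activated line ahead.

1. For a litre of strong medium, combine 2.165 g MS salts, 10 g sucrose and 2.13 g MES monohydrate (1.95 g if anhydrous) in water. Deduct any MES supplied with the salts. Set pH 5.7 with KOH, make up the volume and autoclave with 8 g agar.
2. Pour standard plates too. Consider balancing potassium, as the additional KOH could affect the sensitive activated line.
3. Grow both genotypes on each medium. Put Col-0 on plates spanning pH 5.7 to 5.0 as an acidity control.
4. Image all groups on day three. Score several hundred hairs in each, with seedlings or plates as the statistical units.
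5. Where practical, track about ten hairs per genotype until they stop, allowing eight to ten hours, to separate speed from duration.
6. Subtract Col-0 length from activated-line length for each medium, and test whether genotype interacts with buffer.
7. Verify acid release with spare seedlings on pH 6.5 plates containing 0.006% bromocresol purple. Yellow indicates about pH 5.2 or below.

**Interpretation:** If strong buffer removes or reverses the deficit, medium acidification is the likely explanation. If the deficit remains and roots still acidify that medium, raise MES further, provided Col-0 stays healthy.

**Limits:** No optimal MES concentration is established. Support for the reversal is confined to one pump and does not fully exclude age effects, so keep ages identical. Recovered length does not demonstrate wall loosening, since acidity could act directly or through nutrient uptake.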